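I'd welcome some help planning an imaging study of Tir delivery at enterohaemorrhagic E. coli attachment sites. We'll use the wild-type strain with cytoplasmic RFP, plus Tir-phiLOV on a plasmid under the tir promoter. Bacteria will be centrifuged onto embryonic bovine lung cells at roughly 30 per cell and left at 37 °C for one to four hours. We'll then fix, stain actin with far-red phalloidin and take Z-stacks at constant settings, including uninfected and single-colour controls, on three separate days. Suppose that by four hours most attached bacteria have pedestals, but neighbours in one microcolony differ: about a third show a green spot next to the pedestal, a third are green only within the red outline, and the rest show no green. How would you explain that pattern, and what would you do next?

My first thought is whether the tag lets Tir travel normally. Fluorescent tagging was developed largely on proteins that stay folded, whereas Tir must unfold to pass through the type III needle. GFP resists that, but the small phiLOV domain can pass through, refold and bind flavin, which the host also supplies. A block severe enough to invalidate the images would keep the green inside the bacteria, yet a third show a spot where delivered Tir belongs. Slower export is possible, but a general block is unlikely. The strain also makes native Tir, so pedestals neither require the fusion to recruit actin nor prove that it can.

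Next I wonder what an absence of green means. Ordinary fusion imaging relies on a bright label, while phiLOV is dim and here labels only part of the Tir pool. A modest difference in expression or plasmid copy number could therefore put a real focus below background. Any bacterium with a pedestal has already delivered Tir, so I wouldn't take one third as the fraction that has injected.

I'd read the pattern as cell-to-cell variation in reporter expression and delivery timing. That is reasonable even within one microcolony, because expression of the secretion genes varies between cells, and centrifugation synchronises contact but not subsequent division or injection. Adjacent spots most likely represent delivered fusion, internal green represents fusion not yet detectably exported, and dark cells have expressed little, emptied their pool or occasionally lost the plasmid.

I'd go ahead, scoring the three classes against pedestal status from one to four hours. I'd add anti-Tir staining with permeabilisation that leaves bacteria intact, expecting Tir at pedestals in all three classes and overlap with the green spots. Sparse live imaging would then show whether individual cells progress from internal green to an external spot, and whether dark cells were ever green.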